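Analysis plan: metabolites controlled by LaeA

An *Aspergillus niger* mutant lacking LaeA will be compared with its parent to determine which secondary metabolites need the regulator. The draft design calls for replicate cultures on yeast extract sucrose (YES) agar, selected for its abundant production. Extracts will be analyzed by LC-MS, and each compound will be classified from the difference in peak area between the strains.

The only medium in the draft is YES, which lets this fungus make asperrubrol, atromentin and JBIR86 without LaeA. All three need the regulator on Czapek yeast autolysate (CYA) agar, so the design would undercount dependent compounds however many replicates it included. We will therefore grow both strains on CYA, accepting slightly fewer products, and compare peak areas after seven days at 25 °C in darkness. Each classification will name its medium. Because the evidence covers one lineage, any spare capacity will go to parallel YES plates to check the bypass.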